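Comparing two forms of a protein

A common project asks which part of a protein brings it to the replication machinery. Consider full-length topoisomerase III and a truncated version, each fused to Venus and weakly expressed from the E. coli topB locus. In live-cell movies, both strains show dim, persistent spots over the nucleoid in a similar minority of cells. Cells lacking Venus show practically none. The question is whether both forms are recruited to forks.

Build a strain expressing Venus alone from the topB promoter and translation signals, and judge each fusion by its excess over that strain across independent experiments. Both fusions could be showing background, because unattached Venus can appear fixed at fork-like sites in around three cells in ten while untagged cells stay empty. Require any excess to fall when cells are not replicating. Calibrate with fork proteins of known copy number, and report a lack of excess as binding undetected at that limit. This effect is not found consistently, so verify its size locally.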